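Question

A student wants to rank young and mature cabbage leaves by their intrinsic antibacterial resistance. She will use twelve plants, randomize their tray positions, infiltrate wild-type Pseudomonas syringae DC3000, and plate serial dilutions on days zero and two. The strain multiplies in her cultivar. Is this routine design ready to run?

Model answer

Every leaf is assessed with something capable of changing its physiology, and such probes give a treated baseline. Calcium indicators, for instance, can make the mouse neurons that they monitor abnormally excitable. Here the bacterium may weaken the defenses being ranked, producing a false tie.

In Arabidopsis, wild-type DC3000 can grow equally at both ages although young leaves permit more growth of a coronatine-deficient mutant. Coronatine probably hides this by suppressing salicylic acid responses. Results are inconsistent across labs, and masking in cabbage is only a suspicion.

She should first add an existing coronatine-deficient strain, infiltrated at the same dose as its parent. After confirming matched starting counts, she should test the age × strain interaction over three experiments, and base her ranking primarily on the mutant.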